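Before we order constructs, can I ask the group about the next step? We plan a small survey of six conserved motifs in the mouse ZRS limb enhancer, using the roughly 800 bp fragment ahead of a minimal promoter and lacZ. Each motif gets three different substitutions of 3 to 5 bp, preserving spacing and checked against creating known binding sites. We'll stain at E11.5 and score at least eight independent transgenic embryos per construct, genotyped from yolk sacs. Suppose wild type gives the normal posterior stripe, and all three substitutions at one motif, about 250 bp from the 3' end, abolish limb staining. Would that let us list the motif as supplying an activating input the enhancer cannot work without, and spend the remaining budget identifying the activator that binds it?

Could the loss be an accident of transgenesis? Integration sites vary, but eight independent embryos for each of three substitutions make at least 24 without limb staining, against a working wild type. Yolk sac genotyping excludes nontransgenic blanks. Spacing is preserved, and three different screened sequences are very unlikely all to create a repressor site. I would believe that the motif is required in this fragment.

Does that make it an indispensable activating input? Each mutant loses the motif but keeps everything around it. If the motif recruits an essential activator, staining disappears. If it instead restrains a neighboring repressive element, staining also disappears, although the enhancer could work perfectly well with both removed. All three substitutions share that ambiguity, so their agreement cannot resolve it. The alternative is reasonable for the ZRS, which combines positive and negative inputs to confine its activity, and it matters when the whole remaining budget depends on the interpretation.

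More substitutions within the motif would tell me nothing new, and finding a bound protein would not establish its role. I need to remove the motif together with its surroundings. Its position makes that easy, since trimming roughly 300 bp from the 3' end takes out the motif and its flanks while leaving about 500 bp. If that fragment gives a posterior stripe, the enhancer can work without the motif, and relief of repression becomes the leading explanation. If it is blank, an activating role remains the sensible working model, though unproven because other sites were removed too.

I am confident about the requirement, but unsure of the mechanism. I would list the motif as required for activity of the 800 bp reporter, and test that one truncation alongside wild type, with the same embryo numbers, before committing the money to an activator search.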